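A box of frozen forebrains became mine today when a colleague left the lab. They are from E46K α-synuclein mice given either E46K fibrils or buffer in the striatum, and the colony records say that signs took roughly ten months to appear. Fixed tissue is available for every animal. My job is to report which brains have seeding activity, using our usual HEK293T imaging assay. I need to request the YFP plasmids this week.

My instinct is to request E46K, since both fibrils and host carry it. But that reporter could leave every well blank despite plentiful seeds. Ten months also gives me pause. It might only reflect low titer, but it could mean a slow strain, which cells dividing daily might outgrow.

So I want full-length E46K,A53T α-synuclein–YFP, keeping E46K for compatibility and adding A53T for speed. The speed argument is still a hypothesis resting on little evidence, so I will request plain E46K too and compare them.

I will first find brains with phosphorylated α-synuclein inclusions and use those as positives, since fibrils from a tube may seed lines that brain extracts cannot. After about four days, I will score total aggregate fluorescence per cell against each line's own buffer-brain background. The line with the clearest separation gets the whole box.

Before reporting, I will check negatives against staining and insoluble total α-synuclein blots. For positives, injected mass times brain fraction per well, divided by well volume, must lie well under our titrated fibril detection limit.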